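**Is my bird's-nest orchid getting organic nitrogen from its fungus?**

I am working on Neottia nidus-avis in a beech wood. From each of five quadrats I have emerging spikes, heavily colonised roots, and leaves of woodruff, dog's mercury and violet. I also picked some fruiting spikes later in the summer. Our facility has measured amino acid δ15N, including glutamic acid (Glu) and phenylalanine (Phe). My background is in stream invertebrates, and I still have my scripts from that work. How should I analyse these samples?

**Best answer**

Keep Glu and Phe separate. Your scripts probably assume that Phe passes unchanged from food to consumer, but in a plant like yours it can end up some 10–20‰ above the fungus, with little change in Glu. That cancels the rise in Glu that took place in the fungus, so a fungus-fed orchid can score a trophic position of 1 or less.

1. Group the samples by quadrat. Each orchid needs several autotrophs from the same patch, about 2 × 2 m, as its baseline.
2. Use the emerging spikes, free of fungus. Analyse the fruiting ones apart, since lignified stalks may run a few per mil higher.
3. Calculate ε = δ15N(orchid) − mean δ15N(quadrat autotrophs), once for Glu and once for Phe.
4. Calculate orchid minus fungus for each. Pure fungal tissue is best, and your roots are a rough substitute. Failing both, use autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰, though these estimates add no independent evidence.
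5. Check the measured fungal material with TP = (Glu − Phe + 8.4)/7.6 + 1. Fungi should give about 2–3. A lower value in roots may reflect the plant tissue they contain.
6. Conclude that uptake is supported if both ε values are positive beyond the variation among your herbs, and the offset from the fungus is larger for Phe than for Glu. With ectomycorrhizal partners like yours, ε of around 15‰ is a loose guide, and εPhe need not exceed εGlu. Values near zero give no support, although inorganic uptake can dilute a real signal.
7. See whether bulk δ13C, δ15N and nitrogen concentration agree.

The expected fungal offsets rest on very little material, so measure clean fungus if you can. When writing up, note that you compared stalks with leaves, that the pattern shows neither carbon transfer nor degree of dependence, and that only tracers can prove transfer.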